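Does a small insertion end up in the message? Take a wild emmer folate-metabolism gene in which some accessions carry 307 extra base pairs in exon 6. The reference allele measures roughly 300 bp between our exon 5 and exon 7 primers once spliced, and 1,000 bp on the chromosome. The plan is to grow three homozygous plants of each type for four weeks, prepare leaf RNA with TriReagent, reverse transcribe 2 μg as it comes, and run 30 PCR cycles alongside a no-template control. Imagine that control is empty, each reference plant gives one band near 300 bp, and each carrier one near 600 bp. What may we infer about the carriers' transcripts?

Since the RNA was not treated with DNase, we should ask whether leftover chromosomal DNA could have supplied the carrier band, which an empty no-template control would not reveal. The sizes settle this. Our primers flank two introns totalling roughly 700 bp, so genomic DNA or unspliced RNA would give about 1,000 bp in reference plants and 1,300 bp in carriers. We see neither, and contaminating DNA therefore does not explain our result.

We can next predict the spliced products. If the extra sequence were removed during splicing, carriers would give a band near 300 bp, and if exon 6 were skipped, they would give a shorter one. Keeping the insertion gives 300 + 307, or about 607 bp, which is what all three carriers show. A shorter product would generally amplify at least as readily, so we would expect to see it if it were common.

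We infer that the carriers transcribe the gene in leaves, remove the flanking introns, and retain the insertion in their predominant spliced message.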